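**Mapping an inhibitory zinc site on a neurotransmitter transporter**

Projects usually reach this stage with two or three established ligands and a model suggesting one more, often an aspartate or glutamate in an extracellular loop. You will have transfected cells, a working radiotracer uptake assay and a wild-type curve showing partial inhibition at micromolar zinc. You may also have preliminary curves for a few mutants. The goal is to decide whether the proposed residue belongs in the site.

1. **Locate the candidate in each modelled conformation.** Record its domain, water access and neighbouring alternatives, because a modelled loop can put the wrong residue beside zinc.

2. **Test alanine first and give it the most weight.** It removes the carboxylate without adding a charge or a metal-binding group. Unchanged inhibition puts the contact in doubt, although some sites work with one ligand missing.

3. **If alanine is silent, extend the series.** Lysine probes repulsion but may swing into solvent. Cysteine can coordinate with stricter geometry. Glutamate replacing aspartate probes length. Histidine is bulky and may block surface delivery.

4. **Measure surface expression and zinc-free uptake.** Poorly delivered or barely active mutants cannot be interpreted.

5. **Titrate from submicromolar to millimolar zinc.** Run wild type and a mutant missing an essential ligand alongside, so that you can recognise low-affinity background.

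6. **Compare one-component and two-component fits.** For the latter, use v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). Here v/v0 is uptake relative to zinc-free cells, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Report K1 and f, since inhibition can deepen as potency falls. Compare single-phase curves with the background control to distinguish a lost site from complete inhibition through it.

7. **Never let modest lysine or cysteine effects overrule a silent alanine.** Lysine can act remotely, cysteine can form a new contact, and IC50 does not measure binding directly. Report that the side chain is not needed for inhibition. An entirely silent series strengthens the case for dropping it.

8. **Reopen the model.** Mutate the alternatives and seek a zinc-bound structure. Start simulations without imposed zinc bonds, since enforced geometry cannot confirm itself. Even unrestrained stability does not prove coordination.

9. **Check this reasoning on your protein.** The evidence is narrow, other labs' findings are mixed, and buried or catalytic sites may differ. Compare each candidate's mutants with its zinc distance in available structures.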